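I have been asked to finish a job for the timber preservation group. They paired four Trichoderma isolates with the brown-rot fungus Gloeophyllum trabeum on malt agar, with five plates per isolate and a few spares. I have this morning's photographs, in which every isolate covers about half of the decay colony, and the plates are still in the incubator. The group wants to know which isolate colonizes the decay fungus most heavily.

They want an amount, and I only have areas. Trichoderma can thicken without spreading, or advance along the agar underneath a colony, so this tie may conceal real differences. I need absolute qPCR with Trichoderma-specific primers.

The harvest matters most. I will take everything inside each Gloeophyllum outline, from the overgrowth down to the layer touching the agar, and nothing outside it. Plugs could miss patchy invasion. I will weigh, freeze and homogenize each harvest, then extract a weighed portion.

My target must have equal copy number in all four isolates and give no signal from Gloeophyllum alone. Tenfold standards will give me Cq = a + b × log10(copies), so each reaction holds 10^((Cq − a)/b) copies. Multiplying by the dilution factor, elution volume over template volume, and harvest mass over extracted mass gives copies per colony. I will compare log10 totals, with plates as replicates.

I do not know whether buried growth occurs in this host, so I will section the spares vertically. Whether the winner protects timber needs its own test.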